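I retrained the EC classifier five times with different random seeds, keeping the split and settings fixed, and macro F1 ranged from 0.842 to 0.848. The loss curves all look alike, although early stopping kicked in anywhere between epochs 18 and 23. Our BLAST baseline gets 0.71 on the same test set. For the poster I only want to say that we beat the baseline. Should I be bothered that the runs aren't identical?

No, that is normal variation. Different seeds change things such as the starting weights and batch order, so slightly different scores and stopping epochs are expected. Your runs span only 0.006, while even the worst beats BLAST by about 0.13.

For the poster, you could write: "Our classifier achieved a macro F1 of 0.842 to 0.848 across five random seeds, compared with 0.71 for BLAST on the same test set."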